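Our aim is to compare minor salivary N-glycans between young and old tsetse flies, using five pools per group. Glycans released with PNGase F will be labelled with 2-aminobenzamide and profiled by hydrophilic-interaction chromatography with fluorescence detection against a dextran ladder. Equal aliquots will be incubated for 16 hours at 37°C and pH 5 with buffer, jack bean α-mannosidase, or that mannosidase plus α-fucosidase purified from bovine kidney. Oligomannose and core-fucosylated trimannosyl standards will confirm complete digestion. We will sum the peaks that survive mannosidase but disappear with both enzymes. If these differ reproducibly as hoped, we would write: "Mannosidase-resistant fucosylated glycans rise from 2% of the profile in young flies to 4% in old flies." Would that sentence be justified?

Your sentence needs the peak areas to measure abundance, the digestions to be complete, and the extra losses in the double digest to be caused by fucose removal. One fluorescent label per glycan supports the first, and five pools per group let you judge the difference against biological variation. Your standards address completeness. Mannosidase will also trim fucosylated trimannosyl glycans into a smaller fucosylated product, but comparison with the buffer aliquot lets you distinguish that from a true survivor.

That leaves the assignment of fucose, which rests on the fucosidase preparation doing only what its name says. Kidney is rich in other lysosomal glycosidases, including β-N-acetylhexosaminidase, which works well at pH 5. Your preparation may be clean, but over 16 hours even a trace could matter.

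Consider a non-fucosylated glycan whose mannose arms are capped with GlcNAc, a plausible minor component of insect saliva. It survives mannosidase because of those caps. If the fucosidase brings in hexosaminidase, the caps come off, mannosidase digests the exposed arms, and the peak disappears. You would count it as fucosylated although it never contained fucose. Indeed, selecting mannosidase-resistant peaks favours exactly these structures.

Would your controls reveal this? Neither standard has terminal GlcNAc, so both would digest as expected with or without the contaminant. The dextran ladder gives retention values that suggest compositions without proving them, and replication would simply repeat the error. A real rise in non-fucosylated, GlcNAc-capped glycans could therefore account for the whole change from 2% to 4%.

The sentence would not yet be justified, as you would have shown only a rise in mannosidase-resistant peaks sensitive to the enzyme mixture. Before using the samples, run a non-fucosylated, GlcNAc-terminated standard through the same double digest, and switch to a recombinant fucosidase if it shifts. Then confirm by mass spectrometry that the peaks you sum contain deoxyhexose before calling them fucosylated.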